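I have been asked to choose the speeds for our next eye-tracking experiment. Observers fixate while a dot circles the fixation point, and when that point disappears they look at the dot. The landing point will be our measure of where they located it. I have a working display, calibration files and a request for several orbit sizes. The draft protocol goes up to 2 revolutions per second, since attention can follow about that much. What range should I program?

Our measure is an eye movement, so I need the speeds at which eye movements stay accurate. Saccades land inside the orbit long before attention loses the dot, even with generous preview. At 2 rev/s on a wide orbit they cover little more than half the distance. That appears to involve saccade programming, so I could not call it perceived position.

My main decision is therefore the lowest gain, amplitude divided by radius, that I can accept. Gain roughly follows 0.39 + 0.56 exp(−0.010v), where linear speed v = 2πRf, with R in degrees and f in rev/s. The decline is smooth, so I must use judgement. I'll take g = 0.85, making v_max = −100 ln[(g − 0.39)/0.56] about 20°/s.

Each orbit then gets f_max = v_max/(2πR), about 0.8 rev/s at 4° but only 0.4 at 8°. If we want matched rates, the widest orbit decides.

These constants rest on little evidence, and rate plus radius might describe gain about as well. I'll pilot stationary dots and speeds on both sides of each ceiling, blanking the dot at saccade onset to limit adaptation. I must keep short saccades, because an acceptance window around the orbit would conceal them. Then I'll refit with observer random effects, test whether radius adds anything beyond linear speed, and revise the ceilings.

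For each person, I'll inspect gain, fit peak velocity = a√amplitude to stationary trials, and see whether moving-dot saccades fall below that curve.

Direction gets its own analysis. At 12° and up to 0.5 rev/s, I expect aim toward where the dot was about 80 ms before saccade onset. At higher speeds, lag will vary widely between people. Directional standard deviation should be near √[6.5² + (360f × 0.087)²] degrees.

If we need faster motion, stepping the dot won't cure the undershoot. I'll propose a perceptual report with fixation held.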